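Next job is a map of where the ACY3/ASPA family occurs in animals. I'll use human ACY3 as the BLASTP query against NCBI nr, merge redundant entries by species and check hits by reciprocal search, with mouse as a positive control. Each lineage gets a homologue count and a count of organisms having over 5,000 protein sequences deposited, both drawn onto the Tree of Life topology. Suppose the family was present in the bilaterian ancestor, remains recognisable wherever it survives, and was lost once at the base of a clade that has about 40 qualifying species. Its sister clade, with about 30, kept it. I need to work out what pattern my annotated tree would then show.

A 5,000-protein cutoff admits some incomplete proteomes, so an individual absence may be false. That cannot plausibly empty a whole clade, though. Even if each species had a 50% chance of missing the gene independently, 40 misses would have odds of roughly one in a trillion. Moving the threshold would change the counts while leaving the contrast intact.

The tree should show no homologues across the 40 or so species in the affected clade, beside hits in all or nearly all 30 of its sister. Other bilaterian lineages, including mouse, should be positive, with occasional gaps. That pattern places a single loss on the empty clade's stem, after the two sisters diverged.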